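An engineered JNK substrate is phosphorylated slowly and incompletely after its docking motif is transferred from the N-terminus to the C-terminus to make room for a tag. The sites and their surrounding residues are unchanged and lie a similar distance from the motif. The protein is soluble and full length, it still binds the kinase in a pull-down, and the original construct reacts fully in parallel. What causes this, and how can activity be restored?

The most likely cause is docking geometry. A JNK docking motif binds its groove in a defined direction and generally works best on sites lying C-terminal to it. Your sites now lie upstream, so the chain probably has to double back to reach the active site, which can make phosphorylation slow and incomplete even at the same spacing. The pull-down still works because it reports binding alone.

The most reliable fix is to return the motif to its original position and put the tag at the C-terminus, or upstream of the motif with a flexible linker of about ten residues. A cleavable tag is another option. If the motif must stay C-terminal, try adding 10, 20 and 30 flexible residues between it and the sites so the chain can loop round, although recovery may be partial. Simply reversing the motif's sequence is unlikely to work.

Less likely, the tag obstructs the sites, or the move has weakened docking by changing the motif's flanking residues, which a pull-down can miss. The preference for downstream sites may not hold in every substrate, so compare time courses for both motif positions, with and without the tag. If removing the tag restores activity, move it or lengthen its linker. Otherwise, measure affinity, and restore the native flanks if it has dropped. Slow phosphorylation with normal affinity, even without the tag, points to geometry.

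If you only need phosphorylated material, try five to ten times more kinase overnight with 2 mM ATP, and confirm completion by intact mass.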